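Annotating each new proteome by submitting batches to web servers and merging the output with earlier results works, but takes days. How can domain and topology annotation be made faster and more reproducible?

Run the tools locally in one Snakemake or Nextflow workflow, with versioned containers and fixed database releases. I'd use InterProScan for domains, DeepTMHMM for topology and SignalP 6 in fast mode for signal peptides, adding NetGPI if anchors matter. Sort out the academic licences first.

Keep one isoform per gene unless you need them all, strip stop characters, and split each proteome into chunks of 1,000 to 5,000 proteins. Start with 8 cores and 16 to 32 GB per InterProScan job, select only the databases you use, and give DeepTMHMM a GPU. On a cluster, a proteome should typically take hours.

Reannotate your earlier proteomes once, because merging results from different versions can create apparent biological differences. For example, InterProScan web results from around 2013 may lack transmembrane calls for exact UniProt matches, probably because stored results excluded licensed predictors. Use -dp in InterProScan 5 so that published and new sequences get the same treatment. After that, cache results by sequence checksum, tool version, database release and settings, so only new sequences need computing. Record "not run" separately from "no hit", and include a few known proteins in every run to catch silent failures.

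Without a cluster, hmmsearch against Pfam with --cut_ga, plus Phobius, runs comfortably on a workstation and is enough for many surveys. If nobody wants to maintain software, a saved workflow on a public Galaxy server is easier, though you depend on its queues and available tools.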